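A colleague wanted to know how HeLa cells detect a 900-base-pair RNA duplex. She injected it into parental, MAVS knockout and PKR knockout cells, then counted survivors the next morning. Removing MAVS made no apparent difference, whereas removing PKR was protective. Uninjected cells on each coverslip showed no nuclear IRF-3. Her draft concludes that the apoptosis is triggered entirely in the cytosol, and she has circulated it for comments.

The draft supports a role for PKR, but the word "entirely" has not been tested. Quiet bystanders argue against leakage from the needle. They cannot exclude endosomal signalling within the cell that received the RNA.

PKR deletion would also protect if two pathways were cooperating. By arresting translation, PKR lets cFLIP decay, which frees caspase 8 to respond to an otherwise tolerated signal from TLR3 and TRIF. In HeLa, fast and complete killing needs both inputs.

She should repeat the injections with TRIF and PKR/TRIF knockouts added, tracking each cell between 3 and 24 hours. A single morning count can miss the partial protection expected without TRIF, while the double knockout should be fully protected. She should also pretreat parental cells for six hours with either 20 µM chloroquine or 20 mM ammonium chloride. Protection in cells that still form G3BP1- and TIAR-positive granules would implicate acidic endosomes with PKR still working. Naming TLR3 itself requires deleting it, since these drugs are nonspecific.

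For now, her conclusion should read, "Cytoplasmic delivery induced apoptosis."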